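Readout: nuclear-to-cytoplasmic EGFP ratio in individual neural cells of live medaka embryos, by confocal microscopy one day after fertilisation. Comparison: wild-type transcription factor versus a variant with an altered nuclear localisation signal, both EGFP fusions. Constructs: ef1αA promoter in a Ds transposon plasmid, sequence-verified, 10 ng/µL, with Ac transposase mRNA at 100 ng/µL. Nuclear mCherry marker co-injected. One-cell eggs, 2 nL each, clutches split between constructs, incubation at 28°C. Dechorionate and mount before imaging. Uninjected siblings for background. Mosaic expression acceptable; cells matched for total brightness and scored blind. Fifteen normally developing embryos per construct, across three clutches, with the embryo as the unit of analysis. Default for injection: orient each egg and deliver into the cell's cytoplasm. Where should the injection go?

The tempting alternative is the yolk, since it's a bigger target and works for zebrafish. But that relies on streaming carrying material into the blastomeres. Medaka yolk is a separate, membrane-bounded mass, so I wouldn't expect plasmid or mRNA left there to reach the cell efficiently. What about aiming for the nucleus? It's hard to see and unnecessary: the transposase mRNA needs cytoplasmic ribosomes, and the plasmid can reach nuclei as the cells divide.

So the cytoplasm looks right, provided the dose is tolerable. Two nanolitres delivers 20 pg of plasmid and 200 pg of mRNA. That's an appreciable volume for the cell, but both constructs get the same load, and you're analysing normally developing embryos from split clutches. Some injection losses would cost eggs without obviously favouring either construct.

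Will there be something to measure after a day? At 28°C, the embryos should be around the late neurula to early somite stages, with a recognisable neural axis. Zygotic transcription will have been running for many hours, enough to expect mature EGFP from ef1αA. You don't need integration in every cell either, since expression from unintegrated plasmid serves equally well for this readout.

Could uneven delivery distort the ratio? High expression might saturate nuclear import, but matching total brightness compares the variants at similar loads. The mCherry defines nuclei even if the variant is excluded from them, dechorionation removes the optical obstacle, and uninjected siblings give you the background. Treating embryos as the unit also stops one heavily labelled embryo from dominating.

I see nothing here that argues against your default. Orient each egg and inject into the cytoplasm of the single cell, as planned.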